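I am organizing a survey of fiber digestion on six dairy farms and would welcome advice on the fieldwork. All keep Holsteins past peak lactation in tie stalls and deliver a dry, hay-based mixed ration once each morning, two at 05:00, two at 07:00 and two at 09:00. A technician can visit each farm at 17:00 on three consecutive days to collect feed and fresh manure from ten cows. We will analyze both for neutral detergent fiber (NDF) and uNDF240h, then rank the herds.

Book each visit eight hours after that farm's feed delivery: 13:00, 15:00 and 17:00 for the early, middle and late feeders.

A common 17:00 visit catches the herds 12, 10 and 8 hours after feeding. Under this management, manure uNDF240h usually bottoms out in the first four hours and approaches its maximum around hour 12, carrying estimated digestibility with it. Your earlier feeders could gain a couple of points from the timetable alone, enough to reorder similar herds.

Where an afternoon visit is impossible, have the farmer collect at hours 12 and 24, the latter as fresh feed arrives, and average the two. Keep the three days either way, combining equal dry weights within cow. With dry matter concentrations, percent digestibility is 100 × [1 − (feed uNDF240h / manure uNDF240h) × (manure NDF / feed NDF)].

These hours rest on limited evidence. Before trusting close rankings, check them against composites collected every 2–3 hours from a few cows per farm. Any farm that switches to silage or repeated feeding needs its own daily curve.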